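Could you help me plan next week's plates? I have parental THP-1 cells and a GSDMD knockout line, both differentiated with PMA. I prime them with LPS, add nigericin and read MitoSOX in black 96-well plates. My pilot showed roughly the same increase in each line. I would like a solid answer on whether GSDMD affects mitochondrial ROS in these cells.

Your priority is to keep the parental cells from bursting. Nigericin can lyse them ahead of the knockouts, so your pilot may compare unequal cell numbers. Glycine suits this problem because it suppresses rupture without closing GSDMD pores.

First, lay out eight conditions: two lines, with or without nigericin, with or without 5 mM glycine. Start glycine one hour before nigericin and keep it in every later solution.

Second, establish protection, since support for this design is slim and comes from mouse cells. Assay supernatant lactate dehydrogenase before staining, expressing release as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Reduce nigericin dose or exposure until both glycine-treated lines release similar amounts. SYTOX cannot answer this, as it enters through pores.

Third, stain with 2 µM MitoSOX for 30 minutes at 37°C, wash gently and read at 510/580 nm. Inspect wells for comparable cell counts and for misleading nuclear fluorescence.

Finally, subtract blanks, normalize to each condition's unstimulated partner and test the line-by-glycine interaction across independent runs. If parental cells exceed knockouts only when protected, lysis was probably hiding a GSDMD effect.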